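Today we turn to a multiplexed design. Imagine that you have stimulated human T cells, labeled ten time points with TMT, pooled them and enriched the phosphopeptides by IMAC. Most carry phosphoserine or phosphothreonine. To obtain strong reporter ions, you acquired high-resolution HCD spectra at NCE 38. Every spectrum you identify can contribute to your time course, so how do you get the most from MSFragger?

Most people make phosphate a variable modification, which wrongly assumes that it survives these collisions. The energy that releases your reporters also knocks off most phosphates. You should instead treat them entirely as labile offsets, meaning mass that the precursor carries but the fragments can lack.

Why not hedge and use both? Intact-phosphate candidates have little left to explain. They probably also raise the score needed to pass, although that remains untested. Hedging breaks even down at NCE 25. Up here, offsets alone tend to win by a few percent with TMT, and by something like 15% without labels.

Here is the procedure. First, keep your TMT settings but clear phosphate from the variable list. Second, activate labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899, limited to serine, threonine and tyrosine. Notice that two or three phosphates need just one summed mass. Third, activate delta mass localization and give a fragment remainder of −18.01056, the shift left when phosphoric acid departs. Fourth, enter nothing for diagnostic or peptide remainder ions. Fifth, retain neutral loss removal, because plain water loss imitates that shift. Sixth, report mass shifts as variable modifications, validate with Percolator and apply a 1% FDR. Seventh, since the search cannot place multiple sites, use PTMProphet in lability mode. Leave out its phosphoric acid neutral loss, or water losses may fool it.

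Against the conventional search, you might gain nearly a third more spectra but only around a tenth more distinct phosphopeptides. Those estimates have a narrow basis and say nothing about site accuracy, so compare searches on your own fractions, count confident sites and examine new matches.

Finally, remember the limits. For a phosphotyrosine enrichment, drop the −18 remainder. For electron-based activation, which largely preserves phosphate, choose a conventional or hybrid search.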